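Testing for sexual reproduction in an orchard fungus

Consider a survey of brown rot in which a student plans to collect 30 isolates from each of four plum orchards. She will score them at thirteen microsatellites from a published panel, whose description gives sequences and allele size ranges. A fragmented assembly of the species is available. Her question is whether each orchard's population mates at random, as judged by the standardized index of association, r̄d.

Map the markers to the assembly before calculating r̄d. The test assumes unlinked loci, and publication under separate names does not establish independence. In one assembly of the pine needle fungus *Lecanosticta acicola*, two pairs in a ten-marker panel overlap, leaving no more than eight independent loci. The frequency of this problem in other panels is unknown, so for brown rot it is a possibility that deserves an inexpensive check.

Overlapping markers are tightly linked and tend to be inherited together even under random mating. Entering both is thus likely to raise r̄d and favour a mistaken diagnosis of clonality, although the magnitude has not been established.

Begin by searching each marker sequence against the assembly with blastn. Tabulate the contigs and coordinates, and group markers that are nested, overlapping or close together. In a fragmented assembly, markers on different contigs may still be linked. If the assembly proves unusable, try cross-tabulating alleles and running poppr's `pair.ia` to find redundant pairs. Association does not prove physical linkage, so removals made on that basis count only as a sensitivity analysis.

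Where groups exist, start by trying one marker from each. Rebuild the multilocus genotypes from the retained markers, since fewer may now be distinguishable. Clone-correct within each orchard and test r̄d with 999 permutations. Repeat with the other member of each pair, and compare these results with those from all thirteen markers.

Should the conclusion change, omit the same number of unrelated markers from the complete panel as a control for lost power. Should association persist, test within any distinct lineages before attributing it to clonality, because a mixture of lineages can also produce it.

If mapping reveals no groups, use all thirteen. If the complete and pruned panels agree, report that the conclusion withstands pruning. Otherwise, adopt the pruned result and state whether reduced power could explain the disagreement.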